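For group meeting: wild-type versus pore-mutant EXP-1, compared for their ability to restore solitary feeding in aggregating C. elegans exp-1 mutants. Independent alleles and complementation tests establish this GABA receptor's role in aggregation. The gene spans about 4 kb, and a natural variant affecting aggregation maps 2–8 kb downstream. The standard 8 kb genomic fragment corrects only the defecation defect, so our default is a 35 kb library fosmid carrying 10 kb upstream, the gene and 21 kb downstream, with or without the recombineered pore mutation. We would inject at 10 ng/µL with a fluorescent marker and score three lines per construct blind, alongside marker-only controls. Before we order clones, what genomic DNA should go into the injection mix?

For this comparison to work, the wild-type construct must restore solitary feeding, since otherwise failure of the pore mutant tells you nothing. That requires the right gene, a functional transgene and expression in the cells that control aggregation.

Your alleles and complementation tests establish the gene. Defecation rescue shows that a transgene can make working receptor, while three lines, blind scoring and marker controls reasonably cover array variation and marker effects.

That leaves expression. The 8 kb fragment makes functional protein yet fails to correct aggregation, which suggests missing regulatory DNA. The fosmid seems to solve this because it includes the downstream variant. However, that variant only marks a place where natural strains differ. It does not mark the limits of the required sequence, and an essential enhancer shared by those strains would be invisible to the mapping. The fosmid's ends were set by library construction, and this gene already shows signs of regulation at a distance. The 35 kb might suffice, but nothing establishes that, and if it falls short, all six lines will aggregate.

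Extending coverage is cheap at this stage. Co-injected DNAs can recombine through shared sequence as arrays form, so overlapping fosmids can rebuild a larger locus, although not necessarily in every line. The added clones must exclude the exp-1 coding region, or they could supply wild-type receptor or repair your mutation. Your 10 kb and 21 kb flanks leave room for such overlaps.

I would therefore inject the central fosmid, wild-type or pore-mutant, at 10 ng/µL with your marker and two overlapping fosmids, one extending each side and neither carrying exp-1 coding sequence. Put the same flanking clones in the marker controls, since they add neighbouring genes, and confirm that the wild-type mix restores solitary feeding before interpreting the mutant.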